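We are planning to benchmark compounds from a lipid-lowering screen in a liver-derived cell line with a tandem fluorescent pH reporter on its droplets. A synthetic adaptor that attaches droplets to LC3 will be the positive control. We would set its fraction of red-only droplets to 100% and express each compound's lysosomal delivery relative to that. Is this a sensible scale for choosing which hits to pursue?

Your positive control is a tether, and the whole scale rests on it. In HepG2 cells, tethering lowers lysosomal acidity signals and sends triglyceride out through lysosomal exocytosis. A tandem reporter still shows strong induction clearly, but probably undercounts the delivery you would be calling 100%.

Check that control in live cells, with separate channels for the reporter, a neutral lipid dye and tagged LAMP1. Include an adaptor that cannot bind LC3. Among droplets fully ringed by LAMP1, count how many score as red-only. The remainder are missed deliveries. A subsequent pH 4.5 clamp tells you only whether their reporter is responsive. Where many are missed, begin by trying a count of ringed droplets. Measure triglyceride in cells and medium as well, since images omit exported cargo.

For the compounds, start cheaply. Compare medium triglyceride and acidity with vehicle, using 50 nM LysoSensor Green DND-189 for 30 minutes at 37 °C in reporter-free wells. Calibrate those that raise export or dim the dye.

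Keep the tether as evidence that the assay responds, and label your scale as relative acidified fraction.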